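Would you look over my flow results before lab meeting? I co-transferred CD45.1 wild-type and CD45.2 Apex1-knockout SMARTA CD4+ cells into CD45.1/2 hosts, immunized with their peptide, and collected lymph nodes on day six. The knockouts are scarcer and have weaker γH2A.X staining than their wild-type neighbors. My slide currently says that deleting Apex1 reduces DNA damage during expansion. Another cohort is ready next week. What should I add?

Change the slide to say "reduces γH2A.X signaling." Wild-type above knockout is what I would predict even with badly failed repair. Vigorously dividing T cells normally stain brightly, whereas your mutants cycle poorly and lack the enzyme that converts abasic sites into breaks.

Harvest the next cohort on day five. Sort both populations, quantify abasic sites with an aldehyde-reactive probe, and stain an aliquot for cleaved caspase-3. Expect the dimmer population to carry more lesions and more dying cells. Experience elsewhere is mixed, so confirm that pairing in your own mice.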